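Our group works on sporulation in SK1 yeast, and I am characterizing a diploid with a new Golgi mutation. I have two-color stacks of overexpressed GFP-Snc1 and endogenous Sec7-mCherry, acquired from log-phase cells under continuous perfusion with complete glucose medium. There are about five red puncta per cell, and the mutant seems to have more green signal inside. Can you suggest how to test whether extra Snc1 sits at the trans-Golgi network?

A fluorescent protein reports a compartment only while it remains concentrated there. That becomes a concern in acetate starvation, when weakly expressed Snc1 turns diffuse and peripheral Golgi proteins can detach, making Snc2 and an integral marker the better pair. Your cells were growing in glucose throughout imaging, with abundant Snc1. Both of your reporters are appropriate, so analyze the stacks you have.

1. Correct channel alignment with a bead image, subtract background, and outline each cell together with its bud.
2. Segment the Sec7 puncta in three dimensions, applying one threshold rule to both genotypes.
3. Divide the green intensity within those puncta by the total green intensity of the cell. Keep the cortex out of the puncta mask so that surface fluorescence does not inflate the result.
4. Record mask volume and total green signal too, because larger compartments or different expression could shift the ratio.
5. Compare genotypes at similar bud sizes, treating independent cultures as replicates.

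A reproducibly higher fraction in the mutant would support accumulation of Snc1 at the trans-Golgi network.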